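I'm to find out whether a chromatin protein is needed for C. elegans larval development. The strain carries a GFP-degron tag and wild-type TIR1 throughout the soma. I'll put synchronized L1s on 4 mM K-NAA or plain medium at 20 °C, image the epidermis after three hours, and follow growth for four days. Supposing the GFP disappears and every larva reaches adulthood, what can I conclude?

I would be resting a negative on one way of triggering removal, with a vanished signal as my assurance that it had worked. But a signal only reports on the cells I look at, down to the level I can see. Whenever a marker stands in for loss of function, the marker can go while the function carries on.

Here the trigger is K-NAA and the marker is epidermal GFP, so the risk is that I call a necessary protein dispensable. That risk is real with auxins. A target can arrest most larvae on IAA and none on K-NAA, even though K-NAA clears its fluorescence at least as quickly. Nobody knows why. Perhaps the imaged cells aren't the ones responsible for arrest.

So I could conclude only that this strain doesn't arrest on K-NAA. Neither auxin is consistently stronger, and GFP can't choose between them, so I need four conditions: 4 mM K-NAA, plain medium, 4 mM IAA from a 400 mM stock, and the matching 1% ethanol. The TIR1-only parent goes on all four. I'll score at least 100 animals per condition daily through day four, inspect adult gonads, and image several tissues. Reproducible arrest on either auxin, with healthy controls, will indicate a requirement. I'll write "no requirement detected" only if development is normal and depletion is verified on both.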